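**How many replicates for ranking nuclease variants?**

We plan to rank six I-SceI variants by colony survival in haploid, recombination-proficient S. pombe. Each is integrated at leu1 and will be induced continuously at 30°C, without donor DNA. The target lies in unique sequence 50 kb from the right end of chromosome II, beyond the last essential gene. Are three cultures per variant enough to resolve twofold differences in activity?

**Best answer**

Before counting cultures, notice that your signal requires two events: the enzyme must act, and the cell must then die of it. Whenever detection depends on a further event, real positives that skip it go uncounted, and replication only makes the undercount more precise. Bacteria that escape an engineered dependence on a wall ingredient are undercounted on ordinary agar, for instance, probably because fragile escapees burst before making colonies.

Your uncounted positives are cells that are cut and live. All six variants could look inactive, with excellent agreement between replicates.

At this chromosome end, nearly every cell can heal, even without donor DNA. The dispensable tip is lost, and degradation runs about 19 kb inward to a repeat, which recombines with another copy to acquire a new end. The target is gone, so continued induction does nothing.

Move the target to an internal site such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Pilot active and inactive enzymes, confirming early cutting by qPCR across the site. Then divide induced by uninduced colony counts, normalise to a no-site control, and choose your replicate number from the scatter in that ratio.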